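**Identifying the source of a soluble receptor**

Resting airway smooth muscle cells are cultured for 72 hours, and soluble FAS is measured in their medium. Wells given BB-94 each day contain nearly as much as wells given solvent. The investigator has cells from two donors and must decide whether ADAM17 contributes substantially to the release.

The decision requires stable knockdown. Broad inhibitors can leave several days of basal shedding mostly intact even where ADAM17 is needed. This behavior is unexplained and its generality is uncertain, so each system needs its own genetic test.

Introduce two independent lentiviral ADAM17 shRNAs into separate cultures, alongside non-targeting, empty-vector and untransduced controls. After selection and recovery, condition fresh medium for 72 hours, confirming depletion by immunoblot at both ends of that period. Obtain at least three biological replicates, using both donors. Express soluble FAS per cell, and take the fractional reduction as 1 − (knockdown ÷ non-targeting control).

For supporting evidence, compare individual overexpression of TIMP-1, TIMP-2 and TIMP-3 with empty vector. A response confined to TIMP-3 is consistent with ADAM17, although TIMP-3 has other targets. Monitor caspase-3, since TIMP-3 can cause apoptosis.

A reduction with both shRNAs establishes dependence regardless of the BB-94 result, though it does not prove direct cleavage. Exclusion requires strong depletion and unchanged shedding, measured precisely enough to rule out a meaningful effect. Weak depletion or conflicting shRNAs settle nothing.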